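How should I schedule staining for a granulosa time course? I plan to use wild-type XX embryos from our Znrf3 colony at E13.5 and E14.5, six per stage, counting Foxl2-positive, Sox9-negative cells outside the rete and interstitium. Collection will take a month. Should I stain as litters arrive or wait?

Best answer. First check that the rule defining your cells suits the material, since an identifier shared with another population counts both. Resident Staphylococcus aureus in mice, for instance, can match an inoculated strain on standard typing and be mistaken for it.

For that to matter, the other population must lie in the region you count. In XY Znrf3 mutants, feminised supporting-like cells expand and appear to spread beyond the rete, inflating granulosa counts. Your embryos are wild-type XX, where those cells normally stay near the rete, which you already omit.

Use your usual stain, and wait. Fix every litter identically, store the blocks, and then process both stages together with the same imaging settings.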